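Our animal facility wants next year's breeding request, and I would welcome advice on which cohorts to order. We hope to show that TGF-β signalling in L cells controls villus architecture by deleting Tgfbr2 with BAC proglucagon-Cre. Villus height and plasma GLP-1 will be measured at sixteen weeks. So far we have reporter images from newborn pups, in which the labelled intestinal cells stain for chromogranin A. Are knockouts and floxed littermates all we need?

Add adult reporter cohorts, with and without the deletion, and reserve cages for an epithelium-restricted driver. BAC proglucagon-Cre also recombines in hormone-negative mesenchymal cells of the villus core. They are not evident at birth and accumulate over the next few weeks, so your newborn images cannot exclude them. Altered villi could reflect gene loss in that stroma.

1. Collect Cre-positive mice with a permanent reporter at sixteen weeks, sampling proximal duodenum and every region you will phenotype.
2. Stain for GLP-1, vimentin and α-smooth muscle actin. Each mesenchymal marker catches only some of the cells. Chromogranin A, HuC/D and CD45 would not identify them, and S100A4 is no substitute.
3. Above all, score the lamina propria in its own right. Look through many villi for spindle cells and strands resembling lacteals, because they occur in patches.
4. Use confocal stacks to judge location, morphology and hormone staining together. A minority of true L cells are vimentin-positive.
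5. Count cells positive for both reporter and GLP-1 in each mouse and region. Divide by all GLP-1 cells to obtain coverage, and by all reporter cells, stromal ones included, to obtain specificity. Note what fraction of villi have labelled cores, as there is no dependable figure to borrow.
6. If cores are labelled, test Tgfbr2 expression and recombination in separate epithelial and stromal preparations. Whole-gut PCR cannot locate the deletion.
7. Trace the knockouts too, since gene loss might enlarge the labelled population.
8. If both compartments express Tgfbr2, which is likely, reproduce the phenotype with the epithelial driver before assigning it to L cells. An endocrine-selective one will be the most informative.

Functional evidence for these stromal cells comes only from loss of the tumour suppressor Lkb1, so they may prove harmless in your cross. Schedule the tracing first and let it determine the larger order.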